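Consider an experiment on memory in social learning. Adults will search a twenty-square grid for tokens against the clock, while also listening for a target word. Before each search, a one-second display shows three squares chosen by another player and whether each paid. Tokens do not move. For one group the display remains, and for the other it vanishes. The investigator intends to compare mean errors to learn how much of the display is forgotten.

Classify the participants before interpreting the means. With a vanishing display, roughly one adult in seven habitually repeats every demonstrated choice, including the empty squares. Few do this when it remains. These people supply much of the extra error, so the average suggests widespread forgetting, yet their exact copies show that they retained every location.

Present displays with zero, one, two and three hits equally often. Score omitted hits and repeated misses separately. For each person, divide the number of complete copies on trials containing a miss by the number of such trials. A value of 50% or more marks a habitual copier. Compare the proportion of copiers between groups, keeping timing and instructions identical.

If copiers are rare in both groups, average each error type, without equating the gap with forgetting, since inaccurate copiers can escape the count. If they are common in either, do not discard them. Their habit might reflect a changed goal, or difficulty remembering which squares paid. Report their results separately and also within the total.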